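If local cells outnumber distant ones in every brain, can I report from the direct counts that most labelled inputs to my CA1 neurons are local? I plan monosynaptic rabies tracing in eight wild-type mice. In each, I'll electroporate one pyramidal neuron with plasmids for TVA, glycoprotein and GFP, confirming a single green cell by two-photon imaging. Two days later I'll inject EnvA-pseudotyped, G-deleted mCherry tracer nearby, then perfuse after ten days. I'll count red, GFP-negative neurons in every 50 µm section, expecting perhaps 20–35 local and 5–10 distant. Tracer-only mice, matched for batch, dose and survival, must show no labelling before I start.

Your least favourable expected brain has 20 local cells and 10 distant ones, and a typical one has about 27 and 7. To overturn the majority, an error would have to add at least ten false local cells, or hide as many distant ones, and usually about twenty.

Direct infection around the injection is the obvious source of false local cells. Wild-type mice have no TVA, however, and your matched tracer-only animals test for particles that enter without it. Blank controls are hard to reconcile with a background of ten or twenty cells per brain. A neighbour could pick up enough TVA plasmid to be infected without looking green, but single-cell electroporation delivers DNA very locally, and you confirm one green cell. An occasional unnoticed neighbour is possible, whereas a dozen in every mouse is implausible. Onward spread through local circuits would require glycoprotein, which the input cells lack.

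Counting errors are also too small. A soma 15 to 20 µm across can appear in two adjacent 50 µm sections, inflating counts by up to 30 or 40%. That affects both groups, so it largely cancels. Even applying the whole correction to local cells alone takes 20 down to about 14, still above 10. Since you examine every section, small distant clusters will not be skipped, and there is no sampling factor to apply.

The large disparity is between your few dozen labelled cells and the thousands of neurons that contact a CA1 pyramidal cell. Rabies may well favour nearby partners or particular cell types, so the counts cannot establish that most anatomical inputs are local. Your statement concerns labelled inputs, though, and those are exactly what you count. Agreement across all eight mice would have a two-sided probability of about 0.008 if either majority were equally likely.

So yes, if the counts come out that way, report that most labelled inputs were local, using the direct counts from each mouse.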